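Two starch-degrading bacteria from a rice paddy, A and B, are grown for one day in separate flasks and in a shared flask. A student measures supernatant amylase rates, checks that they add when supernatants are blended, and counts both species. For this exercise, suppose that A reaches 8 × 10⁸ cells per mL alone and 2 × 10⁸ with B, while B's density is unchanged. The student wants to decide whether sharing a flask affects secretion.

Question 1. Why is it unsafe to assign A a quarter of its solo activity?

Secreted activity can saturate as cells become numerous. A might lose most of its population yet little of its output, and the unexpected enzyme would be misread as cooperation.

Question 2. What further measurements are needed?

Both species must be grown alone across final densities spanning the observed counts, with equal starting starch and growth time. Each is fitted to V(n) = un/(K + n), with plateau u and half-saturation density K, and the fit is compared with simple proportionality.

Question 3. Assume that A has u = 10 units and K = 10⁷ cells per mL, and that B's curve gives 5 units. What should the shared flask show?

A contributes about 9.5 units, so the expectation is 14.5. The plain monoculture sum, about 14.9, is a close benchmark, and population change accounts for only −0.4. Per-cell scaling predicts about 7.5, inventing a nearly twofold stimulation. Only a departure from 14.5 beyond measurement and calibration error suggests altered secretion.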